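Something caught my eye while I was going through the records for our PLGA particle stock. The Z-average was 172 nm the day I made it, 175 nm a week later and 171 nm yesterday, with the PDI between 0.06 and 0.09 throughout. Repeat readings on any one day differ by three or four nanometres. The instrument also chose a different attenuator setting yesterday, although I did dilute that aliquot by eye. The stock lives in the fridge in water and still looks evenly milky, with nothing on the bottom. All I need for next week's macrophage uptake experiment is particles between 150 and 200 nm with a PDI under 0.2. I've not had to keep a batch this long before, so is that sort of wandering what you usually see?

Yes, that's normal, and your batch looks fine. The 4 nm spread between days is about the same as your repeat readings, there's no trend, and a PDI below 0.1 means the distribution is still narrow. The instrument picks its attenuator to suit the amount of scattered light, so diluting by eye easily explains that change.

Keep the stock in the fridge, away from the back wall where it could freeze. On the day, invert it gently and take one more DLS reading, and go ahead if it's still within your limits. Dilute it into warm culture medium just before dosing, so the particles have little time to clump.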